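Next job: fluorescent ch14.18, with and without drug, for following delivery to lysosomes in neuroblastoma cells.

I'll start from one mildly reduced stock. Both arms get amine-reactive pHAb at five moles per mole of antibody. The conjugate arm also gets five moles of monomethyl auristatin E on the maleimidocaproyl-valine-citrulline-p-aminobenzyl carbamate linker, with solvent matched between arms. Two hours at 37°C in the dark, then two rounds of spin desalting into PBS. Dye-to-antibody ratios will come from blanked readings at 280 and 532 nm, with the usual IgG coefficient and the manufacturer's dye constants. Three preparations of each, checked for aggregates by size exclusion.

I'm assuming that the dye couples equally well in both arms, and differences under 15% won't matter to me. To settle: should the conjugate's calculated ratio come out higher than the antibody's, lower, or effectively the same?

With equal coupling assumed, I need something that changes the absorbance readings in only one arm. The obvious candidate is the drug-linker, since the calculation assigns all dye-corrected absorbance at 280 nm to protein.

At 532 nm, neither auristatin nor its linker absorbs. At 280 nm, their aromatic groups contribute roughly 1,500 M⁻¹ cm⁻¹ per drug, against about 210,000 for IgG. Even if all five equivalents attach, I add only about 7,500, overestimating protein by 3–4%. To lower the ratio by 15%, I would need roughly 25 drugs per antibody, five times what was supplied. Their stronger absorbance near 248 nm doesn't enter this calculation, and leftover free drug cannot push the total beyond those five equivalents.

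I also wonder whether the hydrophobic drug could cause aggregation and light scattering. At this modest loading I expect little, and size exclusion would reveal enough aggregate to matter. Errors in the manufacturer's dye constants should affect both arms almost equally.

I expect the calculated ratios to be effectively the same. The conjugate should read roughly 2–4% lower, for example 2.9 against 3.0, which is well inside the 15% tolerance and needs no correction.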